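When you disable something, how much of it is left? Destroy a gene's start codon and cells may still make some protein, probably by starting further along the message. The faint antibody staining gets dismissed as background, until it is compared with a mutant that has no transcript at all.

Or redesign a plant hormone receptor to answer to a new chemical. It can still respond weakly to the old hormone, probably because its pocket keeps some affinity, and a high dose turns that weakness into cross-talk. In both cases, a reduction has been taken for a removal.

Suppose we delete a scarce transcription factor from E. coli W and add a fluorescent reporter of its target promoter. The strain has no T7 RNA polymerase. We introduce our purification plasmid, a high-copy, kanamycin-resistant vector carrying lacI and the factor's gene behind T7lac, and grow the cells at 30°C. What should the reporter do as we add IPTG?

You may want to say nothing, since the gene has lost its intended means of expression. But a crippled process can still deliver plenty when it has many chances to run and little is required. Stray transcription here corresponds to the downstream start, and plasmid copy number to the high hormone dose. Predict a flat line and you may underestimate the protein, then spend a week subcloning needlessly.

Neither parallel tells you whether the remainder can be adjusted. That is a particular fact: in K-12 without T7 polymerase, a high-copy T7lac plasmid can give IPTG-dependent expression above native levels, probably through the host's polymerase. The evidence is narrow, so in strain W only suspect that the reporter will move. Try the existing plasmid at 0, 3, 5, 10 and 15 µM IPTG, with empty vector at each dose. Harvest at one density, immunoblot beside the undeleted parent, and choose your dose from the bands. Subclone if protein is undetectable or unresponsive.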